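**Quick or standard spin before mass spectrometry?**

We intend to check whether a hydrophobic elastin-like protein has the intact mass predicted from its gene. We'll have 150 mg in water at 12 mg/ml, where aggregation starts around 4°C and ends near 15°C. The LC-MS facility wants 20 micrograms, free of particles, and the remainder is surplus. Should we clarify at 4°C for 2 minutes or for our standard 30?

**Best answer**

You'll be spinning a solute on the verge of precipitation, which can make recovery depend on duration, probably because early aggregates keep settling. Such a protein may lose around a third over 30 minutes. Anyone after yield should shorten the spin before trying urea, which at 4 M can prevent precipitation on warming.

For that loss to mislead you, though, your answer would have to depend on the amount recovered. Pelleting some molecules doesn't change the mass of those left, and two thirds of 150 mg is thousands of times what the facility needs. Use the standard 30 minutes, which removes fine debris more thoroughly, and submit a portion of the supernatant diluted as the facility directs.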